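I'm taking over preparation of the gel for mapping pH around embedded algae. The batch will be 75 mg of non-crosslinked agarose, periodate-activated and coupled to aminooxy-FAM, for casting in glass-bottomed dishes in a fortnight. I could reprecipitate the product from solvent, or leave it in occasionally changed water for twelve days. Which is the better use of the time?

Soaking assumes that anything soluble in the bath will readily leave the solid. That fails when the solid hangs on to it, and a small remainder matters when the intended product is sparse. Here only chain ends carry bound FAM, while the network probably retains the excess. Twelve days would leave around half my signal mobile, so I could end up interpreting dye redistribution as algal activity.

I'll reprecipitate, which takes a few days and brings mobile dye below detection. At my scale, that means dissolving the rinsed agarose fully in 10 mL DMSO, precipitating with acetone and soaking overnight in 100 mL acetone, before rinsing and drying.

I won't accept clean washes as proof. I'll keep a water-washed scrap as a positive control, recast both materials and compare recovery after photobleaching, with one run lasting 1–2 hours. The algae go in once the purified gel shows none.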